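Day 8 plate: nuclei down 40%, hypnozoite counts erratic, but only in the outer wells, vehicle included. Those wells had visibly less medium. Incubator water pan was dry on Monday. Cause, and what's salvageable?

This is almost certainly evaporation from the dry pan. Outer wells lose water first, concentrating salts and compound, and the damage in vehicle wells shows that it isn't a drug effect.

The interior is probably usable. Plot nuclei by position and check whether the second ring is also low, especially near the corners. Exclude affected rings whole, vehicle included, then renormalize to interior controls. Keep the remainder if its nuclei counts match earlier plates, the positive control works and there are enough hypnozoites to score. Don't rescue edge wells by dividing by nuclei, because both the dose and the cells' condition changed.

Refit curves that lost only a point or a replicate, and repeat compounds that lost their plateau or sat mainly at the edge. If all your vehicle wells were outside, interior wells at clearly inactive doses can give a provisional baseline for ranking, but those results need repeating.

Refill the pan with sterile water and check the other plates that shared the incubator. Give any live ones a full medium change with fresh compound. Next run, fill the perimeter with sterile water or PBS (two rings on a 384), scatter controls through the interior and use a breathable seal or humidified secondary box. Checking the pan at every feed should prevent a repeat.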